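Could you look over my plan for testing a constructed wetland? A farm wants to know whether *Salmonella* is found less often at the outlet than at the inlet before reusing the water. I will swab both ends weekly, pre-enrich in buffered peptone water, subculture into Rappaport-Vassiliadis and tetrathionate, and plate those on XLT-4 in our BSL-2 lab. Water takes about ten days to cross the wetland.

Add one XLT-4 plate per swab, streaked straight from the peptone culture on the day you subculture. With surface water, both selective broths can come up empty while that culture still contains viable *Salmonella*. The suspected reason is that cells stressed in water tolerate the broths poorly. If ten days in the wetland adds stress, you could credit the wetland with removing organisms that you merely failed to grow.

Hold all three plates at 37°C and examine them after one and two days. Purify up to three suspect colonies for PCR or agglutination. One confirmed isolate makes the swab positive, while a nondetection requires all three routes to be negative. Retain both broths, since the extra plate is not known to replace them.

For inlet and outlet separately, calculate each month the share of positive swabs that both broths missed. Then compare the two ends with and without those swabs. If the wetland's apparent benefit shrinks when they are included, the broths were flattering it. This check matters because support for the step is narrow, comes from creeks, and does not establish stress as the cause.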